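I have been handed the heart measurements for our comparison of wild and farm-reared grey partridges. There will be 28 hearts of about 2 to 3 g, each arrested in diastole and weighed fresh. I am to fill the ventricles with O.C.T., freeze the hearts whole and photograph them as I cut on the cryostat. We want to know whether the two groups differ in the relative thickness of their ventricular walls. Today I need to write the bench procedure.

The usual approach would be to inject an estimated end-diastolic volume, since these hearts stopped in diastole. Its flaw is that the wall has to survive freezing. Even one predicted stroke volume can rupture the right ventricle, probably because the watery medium expands while the thin wall freezes and stops stretching. A heart could look perfect after injection and still split. I only need clearly outlined cavities, which takes about a third of the end-diastolic estimate.

1. I will estimate stroke volume in millilitres as 0.175 × M^1.05, where M is heart mass in grams.
2. I will put half that volume into each ventricle, which means 0.18 mL for a 2 g heart and 0.28 mL for a 3 g heart. Any excess comes out before freezing. This is the step I most need to get right.
3. I will freeze and section a few spares first, looking for right free wall splits and escaped medium. If walls tear, I will lower the fraction. If cavities collapse, I will look for leaks before adding more. Both groups then get the same fraction.
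4. I will align each heart on its long axis before freezing, since oblique cuts make walls look thicker.
5. I will cut transversely in 500 micrometre steps and take calibrated photographs on the specimen holder.
6. I will choose the last two consecutive sections toward the apex that still show the muscular right atrioventricular valve. In each, I will average ten measurements spread along each free wall, leaving out torn hearts.
7. I will divide thickness by the equivalent diameter, 2 × √(A/π), where A is the section's total area.

The evidence for one half is thin, and the cause of rupture is unproven, so the spares are my check. I will report a standardized comparative thickness, which may differ from end-diastolic thickness in life.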